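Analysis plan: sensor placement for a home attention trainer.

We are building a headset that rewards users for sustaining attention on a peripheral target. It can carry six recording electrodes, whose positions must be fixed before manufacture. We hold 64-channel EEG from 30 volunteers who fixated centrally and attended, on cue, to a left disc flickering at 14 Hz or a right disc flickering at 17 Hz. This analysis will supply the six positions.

Choose positions from a whole-scalp, cluster-based permutation test of attended minus unattended responses for each disc. Attention can act ipsilaterally while the response peaks contralaterally, so the strongest electrodes, even with conditions pooled, could give feedback that barely tracks attention. Evidence for this displacement is limited, so search both hemispheres.

Sum neighbouring, same-sign paired t-values passing p < .05. Compare absolute sums with the 95th percentile of maximum absolute sums from at least 1,000 random sign flips of participants' whole maps, correcting across tags and measures. Place sensors within significant clusters, and confirm the layout in new volunteers before manufacture.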